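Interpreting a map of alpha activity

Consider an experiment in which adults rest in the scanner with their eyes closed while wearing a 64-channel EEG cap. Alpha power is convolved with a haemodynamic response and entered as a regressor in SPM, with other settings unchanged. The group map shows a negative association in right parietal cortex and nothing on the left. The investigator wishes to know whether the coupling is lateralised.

A blank region may never have been tested. EEG equipment, probably its cabling, can darken cortex below SPM's inclusion cutoff of 80% of global intensity, and one affected participant removes it for everyone. Before interpreting, examine all masks and mean functional images over left parietal cortex.

If excluded tissue retains signal, multiply each participant's normalised, smoothed volumes by the grand mean image divided by their own mean image, avoiding near-zero divisors. Refit both levels. For persistent holes, lower the cutoff and use an explicit brain mask. Compare hemispheres only after verifying coverage and temporal signal-to-noise.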